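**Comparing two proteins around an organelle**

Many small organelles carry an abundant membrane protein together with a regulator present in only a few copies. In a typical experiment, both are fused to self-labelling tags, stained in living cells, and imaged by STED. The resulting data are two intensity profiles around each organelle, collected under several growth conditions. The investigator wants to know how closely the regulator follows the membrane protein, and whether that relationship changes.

Each profile arises from two rounds of sampling: only some tags acquire dye, and each small STED spot collects few photons from few molecules. An abundant protein still yields an outline. A scarce one yields chance dots, which reveal its general location but correlate poorly with anything. Changes in abundance can then resemble changes in colocalisation.

The remedy is to choose each channel's tag and mode separately. Give the membrane marker HaloTag, which generally labels more densely than SNAP, and image it by STED with a permeable dye. Fuse the regulator to GFP and record it confocally, before or interleaved with STED. Check registration, trace the STED outline, and calculate Pearson's r between the intensities along it. Report the distribution with regulator intensity, using circularly shifted profiles as the chance comparison. Match growth times and organelle sizes.

The result describes co-distribution at confocal resolution, roughly 250 nm. The advantage of GFP rests on observed signal quality rather than a measured bias, so confirm it in the condition with the lowest expression.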